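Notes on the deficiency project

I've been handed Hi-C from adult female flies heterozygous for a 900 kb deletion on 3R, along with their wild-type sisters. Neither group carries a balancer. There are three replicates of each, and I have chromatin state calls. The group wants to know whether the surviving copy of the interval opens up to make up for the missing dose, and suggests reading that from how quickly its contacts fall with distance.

The surviving interval has nothing to pair with, although its flanks still do. That could change its folding without any compensation. Simulated lone fibres make relatively more distant contacts with their states untouched, apparently because they are floppier. So a flatter curve won't be enough for me to claim opening.

Could I use one phased wild-type haplotype as the reference? No, because that copy folded while attached to its homolog. Dropping inter-homolog reads would steepen the reference and probably exaggerate the apparent opening.

I'll get the measurement first. I'll downsample raw cis counts so that the interval, its wild-type counterpart and several similarly sized paired regions have equal coverage. Then I'll balance chromosome by chromosome, ignoring the first two diagonals. Using 25 kb bins, I'll fit log P = a + b log s to the medians from 50 to 375 kb, shortening the range if it bends. The shift has to exceed the scatter among paired regions and survive all replicates and another normalization.

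That handles depth, but pairing still needs a control. The prediction comes from one whole-chromosome model, with flexibility inferred, and is untested for short intervals. I therefore have to simulate this particular geometry.

I'll use self-avoiding, semiflexible copolymers with state-labelled 10 kb beads, starting at 105 nm diameter, 1.5 kT rigidity, −0.1 kT between like states and 0.009 bp/nm³. Wild-type homologs will start together, tethered at about 100% of active, 75% of Polycomb and 50% of other beads. For the deficiency, I'll remove the 90 beads from one copy and join its ends, leaving the opposite stretch free and the flanks tethered. States stay fixed. I must rerun the dynamics so that the stretch can refold, then collect a few hundred trajectories per genotype, count contacts within 160 nm and fit identically.

Last, I'll split real and simulated curves by state, if counts allow. If silent chromatin flattens too, by about the simulated amount, lost pairing could explain the result.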